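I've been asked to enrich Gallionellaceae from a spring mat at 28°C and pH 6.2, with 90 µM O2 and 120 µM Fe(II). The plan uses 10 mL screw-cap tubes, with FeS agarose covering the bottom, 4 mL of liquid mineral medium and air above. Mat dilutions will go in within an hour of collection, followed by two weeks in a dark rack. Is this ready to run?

Losing cells in transport is the usual fear, but an hour leaves little time for that.

I'm less sure that the cells will stay where I put them. Organisms that make a dense solid in still liquid tend to sink with it, and must then live in whatever conditions the floor offers. Mine make iron oxides, and my floor is FeS, where oxygen is nearly zero. They would probably be starved of it, leaving me a weak enrichment dominated by other bacteria.

So I need an FeS-free shelf for them to land on. I'll set 1–2 mL of 0.5% agarose medium as a base, tilt the tube 45°, and set 0.5–0.8 mL of FeS agarose on one side, leaving some base exposed. The 4 mL of liquid should match the spring's Na, K, Mg and Ca, and the air can stay. Before collecting, I'll follow uninoculated tubes for two weeks, adjusting plug size or liquid depth to bring shelf O2 and Fe(II) near the spring's values.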